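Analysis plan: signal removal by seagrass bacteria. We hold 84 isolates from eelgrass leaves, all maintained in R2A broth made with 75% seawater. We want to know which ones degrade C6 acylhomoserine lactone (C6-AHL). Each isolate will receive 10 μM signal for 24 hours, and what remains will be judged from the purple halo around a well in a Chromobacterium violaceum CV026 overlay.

Ordinarily the signal goes straight into the culture, but seawater R2A can abolish the halo without any cells, making every isolate appear positive. We will therefore use R2A for growth only. We will pellet 0.5 mL of each culture, remove all medium, and resuspend the cells in 0.5 mL of phosphate-buffered saline (PBS) containing 10 μM C6-AHL. After 24 hours of shaking at 30°C, supernatants will go onto CV026. Halo loss will count only if the final pH is below 7.5 and identically incubated cell-free PBS with AHL gives strong purple.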